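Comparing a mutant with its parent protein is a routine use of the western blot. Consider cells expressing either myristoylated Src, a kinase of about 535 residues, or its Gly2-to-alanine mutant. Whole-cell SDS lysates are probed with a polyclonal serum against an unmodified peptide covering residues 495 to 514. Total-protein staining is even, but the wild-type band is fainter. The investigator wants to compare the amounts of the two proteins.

Band intensity arises from antibody binding to its epitope, so it reflects both the amount of protein and the accessibility of that site. When a serum targets an unmodified peptide near the N-terminus, neighboring myristate can greatly weaken the band. Here the epitope lies almost 500 residues away on an unfolded chain, and both forms should be detected equally. Ordinary densitometry therefore applies. Subtract background, stay within the linear range, normalize to total protein and compare replicates. A consistently fainter wild-type band indicates less Src.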